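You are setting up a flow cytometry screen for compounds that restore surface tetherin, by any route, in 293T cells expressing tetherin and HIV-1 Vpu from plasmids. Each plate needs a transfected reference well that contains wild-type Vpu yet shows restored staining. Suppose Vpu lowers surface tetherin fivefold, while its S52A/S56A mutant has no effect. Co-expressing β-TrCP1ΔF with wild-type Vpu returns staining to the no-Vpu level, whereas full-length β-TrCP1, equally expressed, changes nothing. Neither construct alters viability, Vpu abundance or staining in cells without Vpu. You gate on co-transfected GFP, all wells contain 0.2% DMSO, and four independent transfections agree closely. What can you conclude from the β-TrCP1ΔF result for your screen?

The reference well has a modest job, which is to contain wild-type Vpu and still show restored surface tetherin. Here Vpu lowers staining fivefold, and β-TrCP1ΔF brings it all the way back in four closely agreeing transfections. That gives me a wide and repeatable window.

I first wonder whether the extra plasmid simply dilutes Vpu expression. But Vpu abundance is unchanged, and equally expressed full-length β-TrCP1 does nothing, so promoter competition is a poor explanation. Selective death is unlikely with viability unchanged, and the GFP gate limits the contribution of untransfected cells. A general increase in surface tetherin should have appeared without Vpu, and it did not. DMSO is matched throughout, so the solvent cannot explain the difference either.

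The result also makes mechanistic sense. Without its F-box, β-TrCP1 can bind phosphorylated Vpu but cannot recruit the rest of the ubiquitin ligase, and the inactive serine mutant points to the same binding site. Reading a dominant negative as proof that the normal protein is required would assume more, though. The truncated protein could exclude β-TrCP2 as well, or obstruct another partner of the Vpu tail.

Does that ambiguity matter here? It would if I were looking specifically for β-TrCP1 inhibitors, but this screen accepts restoration by any route. The reference only needs to produce the desired readout in the same cells under the same staining conditions. Likewise, a protein present from transfection onward may rescue more completely than a compound added later. That means useful hits may fall short of the reference, which still marks full restoration.

I conclude that wild-type Vpu plus β-TrCP1ΔF is a suitable positive reference, and I would go ahead with it on every plate at 0.2% DMSO. I would express each compound's effect in GFP-positive cells as a percentage of the interval between the Vpu-only vehicle wells and this reference. I am confident in that use, and see no need for another validation experiment before screening.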